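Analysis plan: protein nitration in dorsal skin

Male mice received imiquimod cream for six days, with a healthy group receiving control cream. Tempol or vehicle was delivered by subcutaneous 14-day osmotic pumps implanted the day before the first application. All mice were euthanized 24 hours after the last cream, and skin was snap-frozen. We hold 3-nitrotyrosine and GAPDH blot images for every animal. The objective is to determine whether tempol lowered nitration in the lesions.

Skin 3-nitrotyrosine reflects recent tempol exposure: it falls within 30 minutes of an injection and returns to diseased levels by 24 hours, even when lesions improve. Injected mice therefore need sampling about half an hour after dosing. Here the pumps were still delivering at euthanasia, leaving no drug-free interval, so the scheduled endpoint is appropriate.

We will normalize each whole lane to GAPDH, verify that diseased vehicle skin exceeds healthy skin, and compare tempol with vehicle. The difference and its confidence interval will be reported as the effect during infusion.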